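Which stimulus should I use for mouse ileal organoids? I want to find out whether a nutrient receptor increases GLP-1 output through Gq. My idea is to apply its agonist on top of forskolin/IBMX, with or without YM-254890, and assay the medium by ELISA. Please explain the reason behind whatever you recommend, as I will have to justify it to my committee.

Try 300 nM PMA. In GLUTag cells, YM itself suppresses forskolin/IBMX-driven secretion, even at 100 nM, mimicking Gq dependence, whereas it spares PMA-driven secretion. The cause is unknown: YM might act off target, or cAMP-driven release might need basal Gq activity. Whether organoids behave alike is open, so test both stimuli with and without YM, omitting agonist. Check your agonist's effect too, since PMA can weaken it and might conceal Gq signalling by activating protein kinase C. Go with a stimulus that withstands YM and still shows your receptor's effect.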